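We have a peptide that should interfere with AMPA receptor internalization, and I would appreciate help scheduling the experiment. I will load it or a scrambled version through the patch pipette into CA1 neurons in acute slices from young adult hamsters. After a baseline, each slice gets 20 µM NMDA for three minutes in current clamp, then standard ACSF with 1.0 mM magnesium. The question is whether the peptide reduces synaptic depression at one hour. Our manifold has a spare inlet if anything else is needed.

Use that inlet for 100 µM APV, and run it for five minutes the moment NMDA delivery ends. Otherwise the agonist lingers, and some neurons may depolarize irreversibly, probably because loss of magnesium block keeps the current flowing. If your peptide affects which cells survive, analysing only survivors could create or conceal an effect on depression.

Make all solutions in ACSF with magnesium raised to 1.3 mM and 1 mM ascorbate added. Set the flow to 3 mL/min, time the lines with dye beforehand, and prime them so that the handover has no gap. Your sequence becomes baseline, NMDA, APV, then ACSF for the rest of the hour. For each peptide, include equally long recordings with APV but no NMDA.

Begin with scrambled peptide. Those cells should repolarize and still show depression. If depression is absent, rule out premature APV or carryover, either of which would mimic a successful peptide.

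The protective benefit rests on qualitative observations in mouse slices, so record how many hamster cells fail to recover in every arm.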